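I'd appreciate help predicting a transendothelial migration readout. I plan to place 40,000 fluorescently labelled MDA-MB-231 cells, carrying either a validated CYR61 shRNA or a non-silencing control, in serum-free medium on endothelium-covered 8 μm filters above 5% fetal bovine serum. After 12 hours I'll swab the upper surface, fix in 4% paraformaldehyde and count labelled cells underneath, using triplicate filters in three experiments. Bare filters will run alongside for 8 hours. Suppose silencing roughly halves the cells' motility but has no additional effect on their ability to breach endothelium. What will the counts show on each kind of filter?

A cell arriving in the upper chamber has just been detached and deprived of serum. Over the first hour or two it settles, attaches and begins to sense serum diffusing from below. On a bare filter it crawls to a pore and squeezes through. On a covered filter it must also find and open an endothelial junction. A silenced cell keeps expressing its hairpin throughout, so it remains slow at each crawling step, although it opens junctions normally.

That cell might also divide less often. However, MDA-MB-231 cells take roughly 30 hours to double in full medium, so even complete arrest against freely dividing controls would lower relative numbers by only about 17% at 8 hours and 24% at 12 hours. Partial slowing in cells starting without serum would contribute much less, well short of a twofold difference.

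Timing could compress the difference if controls finished crossing early and slow cells caught up, or if waiting at junctions took up nearly the whole journey. Over these intervals, though, most cells are likely still to be above the filter, and reaching a junction, moving beneath the endothelium and passing through a pore all require motility. Counts should therefore still reflect speed at fixation.

Silenced cells should give roughly half the control count on both kinds of filter, with absolute numbers probably lower on the covered ones. The silenced-to-control ratios should be similar, though not necessarily identical. The reduction across endothelium would thus reflect the motility defect and would not by itself indicate a separate role in breaching.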